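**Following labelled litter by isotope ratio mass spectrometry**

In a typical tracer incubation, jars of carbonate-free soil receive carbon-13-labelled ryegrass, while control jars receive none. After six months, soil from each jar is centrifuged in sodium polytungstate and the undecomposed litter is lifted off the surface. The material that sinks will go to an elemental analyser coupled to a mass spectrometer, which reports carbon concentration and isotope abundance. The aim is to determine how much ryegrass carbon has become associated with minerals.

An isotope measurement can count only the tracer that reaches the instrument. Customary desalting rinses mobilise organic matter from the sodium-saturated pellet, and three can remove something like a tenth of total soil carbon. Whether new carbon is lost more readily than old is uncertain, so a uniform correction is unsafe. Analysing the washings from a spare pellet will show what happens in a given soil.

Leave the analytical pellets unwashed. Combust some reagent powder beforehand to establish that its C and N are negligible, and discuss the salt load with the operator. Aspirate the supernatant, dry the pellet and any transfer water at about 50 °C to constant mass, then weigh and grind the whole residue. Treat the controls identically.

Heavy-fraction C equals measured C concentration × residue mass including salt / starting dry soil mass. Multiply this by (sample − control) / (ryegrass − control), with each term in atom percent carbon-13, to obtain the ryegrass-derived amount. Carbon-free salt does not enter the isotope balance. Finally, compare the summed fractions with unfractionated soil from the same jar.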